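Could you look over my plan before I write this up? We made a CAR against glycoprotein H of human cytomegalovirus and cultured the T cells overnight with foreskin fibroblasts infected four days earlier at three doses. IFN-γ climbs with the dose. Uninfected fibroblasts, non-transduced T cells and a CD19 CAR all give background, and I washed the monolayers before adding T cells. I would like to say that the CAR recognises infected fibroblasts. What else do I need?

You need wells with virus and no fibroblasts. Glycoprotein H is also on virions, which may trigger the CAR directly. Heavier infections release more virions, even after washing, so they could produce your curve while every control stays negative.

Incubate 50,000 T cells with purified virions at zero and 0.5–8 infectious units per cell. Test all three T cell populations, include anti-CD3/CD28 as a positive control, and measure IFN-γ at 24 hours. A response confined to your antiviral CAR indicates virion recognition.

Next, measure viral genomes in the infected-culture supernatants by qPCR at each dose. If virion-only wells at matched counts give similar IFN-γ, particles could explain the curve. Do not subtract one signal from the other, because the stimuli may not add.

Support your claim separately by staining unpermeabilised fibroblasts for glycoprotein H and showing that your CAR lyses infected cells beyond the control T cells. Until then, describe the IFN-γ as a response to antigen on cells, virions or both.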